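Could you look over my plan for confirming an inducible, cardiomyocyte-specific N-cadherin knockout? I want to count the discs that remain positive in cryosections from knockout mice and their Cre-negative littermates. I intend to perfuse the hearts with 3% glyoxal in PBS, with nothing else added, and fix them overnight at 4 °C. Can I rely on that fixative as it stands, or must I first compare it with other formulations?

Yes, you can rely on it, and you do not need a fixative comparison. For N-cadherin in mouse heart fixed overnight and cryosectioned, plain glyoxal gives better signal-to-noise than overnight paraformaldehyde.

What would put that advantage at risk is adding the acetic acid found in many brain and cell protocols. At 0.8%, it brings N-cadherin signal-to-noise down severalfold with at least one antibody, leaving it near the paraformaldehyde level. Your conclusion rests on an absence of staining, so any discs that still carry protein must be easy to see. Otherwise, partial deletion could look complete.

1. Add 7.5 mL of 40% glyoxal to 92.5 mL of PBS. Keep it free of acid, and skip ethanol as well, although that is a much smaller concern.
2. Perfuse knockouts and littermates with the same batch, and give all the hearts the same night at 4 °C.
3. Move them to 15% sucrose for one night and 30% sucrose for another. Embed, freeze and cut them at a single thickness.
4. Permeabilize the sections. An hour in PBS containing 0.5% Triton X-100 and 0.2% Tween-20 works.
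5. Block and stain both genotypes together, with a myosin counterstain to identify muscle cells. Include a section without primary antibody, as you would for any knockout stain.
6. Set the exposure on the littermate discs, below saturation, and hold it for every slide. Image at a consistent depth near the surface, since myosin signal halves about 5 µm into a thick section even with this fixative.
7. With genotypes hidden, count the cardiomyocyte ends that stain above nearby background, and report the positive fraction for each mouse. Exclude staining in other cell types, which your Cre should spare.

Go ahead and collect the cohort in the fixative you proposed.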